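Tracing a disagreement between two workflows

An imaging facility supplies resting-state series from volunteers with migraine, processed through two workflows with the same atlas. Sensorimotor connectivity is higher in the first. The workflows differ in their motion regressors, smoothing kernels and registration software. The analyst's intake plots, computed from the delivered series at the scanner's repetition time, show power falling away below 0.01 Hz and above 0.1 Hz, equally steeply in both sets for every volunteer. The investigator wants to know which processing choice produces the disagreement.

Documented differences can mislead when one supplier's supposedly band-passed files were never filtered. Such files retain substantial power above the stated upper cutoff. In this example, the delivered series share the same steep attenuation above 0.1 Hz, so the analyst can proceed directly to the three listed differences.

Begin with a baseline. Transform each correlation using z = arctanh(r), average over sensorimotor connections, and subtract the second workflow's value from the first for each volunteer.

Next, ask the facility to rerun the first workflow with the second's motion regressors, leaving everything else fixed. Recalculate the paired gap. Its change estimates the effect of that substitution. Restore the original regressors, then repeat the exercise for smoothing and for registration.

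Rank the choices by how much of the gap each closes, and give the uncertainty across volunteers. Processing steps can interact, so their contributions need not sum to the whole. If the facility cannot rerun a step, report it as a possible cause that has not been tested.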